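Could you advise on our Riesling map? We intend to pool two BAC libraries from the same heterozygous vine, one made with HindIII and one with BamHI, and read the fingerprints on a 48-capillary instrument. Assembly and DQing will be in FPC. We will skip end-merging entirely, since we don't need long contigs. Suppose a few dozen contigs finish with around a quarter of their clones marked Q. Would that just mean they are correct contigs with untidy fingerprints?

Most people would first rebuild them at 1e-60 and accept whatever stayed whole. That would pass most of the chimeras that can survive DQing in heterozygous grapevine. They join different chromosomes during the initial build and first DQing steps, so skipping end-merges does not prevent them. They usually remain Q-rich, but your reading alone cannot tell you which contigs are wrong. I suggest this plan.

1. Anchor clones from both libraries with mapped markers or paired end sequences, covering low-Q contigs too.
2. Declare a chimera wherever two chromosomes are each supported by two or more separate clones.
3. Since the link with Q clones varies from lab to lab, compare chimera rates between contigs at 20% Q or higher and low-Q contigs of comparable size and anchor count. You need more than a few chimeras to judge.
4. Try working down from the highest Q fraction if that group is clearly more affected. Otherwise, survey the whole map.
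5. Where a confirmed chimera resists rebuilding, separate it manually by its anchors, and accept each piece once it maps to one region.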